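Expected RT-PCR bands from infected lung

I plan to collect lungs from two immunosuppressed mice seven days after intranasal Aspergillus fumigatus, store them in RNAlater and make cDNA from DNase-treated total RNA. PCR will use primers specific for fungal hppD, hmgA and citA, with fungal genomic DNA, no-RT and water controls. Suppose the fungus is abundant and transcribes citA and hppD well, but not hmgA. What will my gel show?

Most of the RNA in an infected lung is from the mouse, so a missing fungal band could simply mean too little fungal template. That would matter in a light infection, but your fungus is abundant, the primers are specific, and citA will show that each sample contains amplifiable fungal cDNA. Host RNA should not obscure the result.

Expect clear citA and hppD bands from both mice. The hmgA lanes should be empty, or at most faint if many cycles pick up trace transcription.

Fungal genomic DNA should give bands with all three primer pairs, confirming that the hmgA primers work. Where the primers flank an intron, the genomic product will be larger than the cDNA product by that intron's length. The no-RT and water lanes should be blank, showing that the lung bands come from RNA.

That pattern means the fungus in these lungs is transcribing citA and hppD at day seven, while hmgA mRNA is near or below your detection limit.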